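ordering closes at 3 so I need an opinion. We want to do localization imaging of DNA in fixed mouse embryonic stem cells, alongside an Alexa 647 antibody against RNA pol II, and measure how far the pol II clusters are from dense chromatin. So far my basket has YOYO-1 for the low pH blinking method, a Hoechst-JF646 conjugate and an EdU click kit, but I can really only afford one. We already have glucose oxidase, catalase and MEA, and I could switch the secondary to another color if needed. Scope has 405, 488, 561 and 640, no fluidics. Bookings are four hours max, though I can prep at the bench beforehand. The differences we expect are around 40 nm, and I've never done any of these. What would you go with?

Get the Hoechst-JF646 and switch your secondary to CF568, since JF646 and Alexa 647 share a channel. It blinks by transient binding, needs no fluidics and is the easiest to learn.

For a first run, I would do this:

1. Fix in 4% PFA for 10 minutes, permeabilize, immunostain and postfix at the bench. Add 100 nm TetraSpeck beads.
2. Mount in fresh buffer containing 50 mM Tris at pH 8, 10% glucose, 0.5 mg/mL glucose oxidase, 40 µg/mL catalase and 20 to 50 mM MEA. Include about 1 nM Hoechst-JF646, titrating on a spare coverslip until blinks are separate, and seal.
3. Using inclined illumination, record about 50,000 DNA frames with 640 at 30 to 50 ms, then 20,000 pol II frames with 561. Save the 405 for last. Allow about an hour per field.
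4. Correct drift and chromatic offset with the beads, aiming for under 15 nm error so that 40 nm is measurable. Use astigmatic 3D if available, as projection distorts distances.

Hoechst favors AT-rich DNA, so analyze chromocenters separately.

EdU with Alexa 647 azide is better if you want replication domains, but it also needs the secondary switched, and stem cells tolerate long labeling poorly. Low pH YOYO-1 suits DNA-only work, since the acid compromises Alexa 647 blinking. It also needs three to five hours at the bench to acidify gradually, because adding acid directly can shrink fixed nuclei enough to shift distances by as much as your expected effect.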